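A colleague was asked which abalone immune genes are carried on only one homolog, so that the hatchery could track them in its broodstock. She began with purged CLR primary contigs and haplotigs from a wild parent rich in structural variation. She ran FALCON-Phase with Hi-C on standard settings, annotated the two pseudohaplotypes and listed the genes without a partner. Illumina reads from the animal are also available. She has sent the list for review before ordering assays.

Where homologs differ structurally, a haplotig often extends past its last match to the primary. Standard FALCON-Phase placement throws that overhang away without warning, and tens of megabases may go with it. Her list could therefore include genes whose partners were clipped and omit genes confined to discarded ends. Her comparison adds another blind spot, because pseudohaplotypes repeat the primary where there is no haplotig, making hemizygous genes look paired.

The order should wait while she checks minced length against input length, setting unplaced haplotigs aside. Losses vary with genome and software version. Unless hers are small, the main repair is to have the placement script output each placed haplotig whole, from position zero through its full length, using the alignment only to locate it. She should then repeat mincing, Hi-C mapping and phasing.

Merqury should show nearly as many of the Illumina heterozygous k-mers in the pooled phases as in the purged contigs. She can then rebuild the list by aligning unzip-style haplotigs to the phased primary. Each candidate still needs support from coverage and reads across its breakpoints, since incomplete haplotigs also resemble deletions.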